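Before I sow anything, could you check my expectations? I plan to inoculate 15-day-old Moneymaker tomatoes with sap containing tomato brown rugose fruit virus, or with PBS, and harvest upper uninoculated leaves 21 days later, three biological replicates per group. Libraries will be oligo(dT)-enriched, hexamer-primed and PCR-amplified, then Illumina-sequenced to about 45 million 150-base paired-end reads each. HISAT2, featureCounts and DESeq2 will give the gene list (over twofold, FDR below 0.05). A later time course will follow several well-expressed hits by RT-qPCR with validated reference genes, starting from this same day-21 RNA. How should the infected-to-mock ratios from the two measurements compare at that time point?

The first thing I would check is whether the virus could use up your sequencing capacity. By day 21, a tobamovirus can be extremely abundant, plausibly rivalling or exceeding host mRNA, which is only roughly 1 to 3% of total RNA. However, its genome ends in a tRNA-like structure and has no poly(A) tail, so oligo(dT) selection should remove most of it. Even if carryover took half your reads, over 20 million pairs would remain, and DESeq2 normalises on host counts. In RT-qPCR, any dilution by viral RNA affects target and reference genes alike and cancels.

Library preparation and counting could also distort the measurements. Hexamer priming, GC content and amplification can bias one transcript against another severalfold, but you are comparing each transcript with itself, so those biases largely cancel. To fake a twofold change, they would have to differ about twofold between groups, which is unlikely with intact RNA processed together. Depth is ample too. With roughly 35 million assigned pairs, a gene at 30 counts per million gives about 1,000 counts and 3% sampling noise. That compares with roughly 15% for a qPCR error of 0.2 cycles, and both are small beside a change of 100% or more.

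Finally, hits chosen for large changes tend to overestimate the true effect. That matters mainly when you move to new plants. Using the same RNA means both methods share the same biological variation, leaving little room for regression.

You should expect the two sets of ratios to agree in direction and closely in size, typically within roughly 0.5 log2 units, or about 1.4-fold, given efficient, gene-specific primers. Very strongly induced genes may differ more because their mock values are near the detection floor, and those just over twofold may slip under the cutoff. That agreement will confirm the measurement, while the new plants in your time course will test whether the biology repeats.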